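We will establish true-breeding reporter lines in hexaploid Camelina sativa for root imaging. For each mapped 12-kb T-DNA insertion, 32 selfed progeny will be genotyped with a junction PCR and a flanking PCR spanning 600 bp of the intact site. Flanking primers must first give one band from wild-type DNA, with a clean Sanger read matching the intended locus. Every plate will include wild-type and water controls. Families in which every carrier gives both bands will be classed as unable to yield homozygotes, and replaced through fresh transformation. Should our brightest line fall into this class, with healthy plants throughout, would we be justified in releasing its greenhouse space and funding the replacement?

A homozygote should lack the flanking band because the 12-kb insertion prevents amplification. With normal segregation, the chance of finding none among 32 progeny is about one in ten thousand, so bad luck is negligible. Water controls make general contamination unlikely. The question is whether homozygotes are absent or present but scored as heterozygotes.

True absence could reflect gamete or embryo lethality, which healthy adults do not exclude. However, Camelina has three similar subgenomes, so disruption of one gene copy will often be covered by the others. Those related copies could also supply the flanking band. A clean read matching the intended locus makes ordinary coamplification unlikely, provided the sequence distinguishes the subgenomes.

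That validation was done on wild-type DNA, though, and cannot reveal what transformation changed. T-DNA integration can duplicate or rearrange neighbouring sequence, leaving an intact copy of the primer interval inherited with the insert. Weak priming on a related copy might also become visible only once the preferred target is gone. Either would make true homozygotes give both bands while every control behaved. The family counts would hardly help, since normal segregation predicts 24 carriers and homozygous lethality about 21.

Inheritance can settle this independently of the flanking band. If homozygotes are concealed, a third of carriers should transmit the reporter to every offspring. Selfing twelve carriers gives better than a 99% chance of including one, and a heterozygote would produce 24 positive seedlings out of 24 only about once in a thousand trials.

Releasing the space would therefore be premature, because misclassification is a substantial risk and plausibly likelier than lethality. The brightest line should be kept while about 24 offspring from each of twelve carriers are scored by junction PCR. Replacement is justified only if all those families still segregate.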